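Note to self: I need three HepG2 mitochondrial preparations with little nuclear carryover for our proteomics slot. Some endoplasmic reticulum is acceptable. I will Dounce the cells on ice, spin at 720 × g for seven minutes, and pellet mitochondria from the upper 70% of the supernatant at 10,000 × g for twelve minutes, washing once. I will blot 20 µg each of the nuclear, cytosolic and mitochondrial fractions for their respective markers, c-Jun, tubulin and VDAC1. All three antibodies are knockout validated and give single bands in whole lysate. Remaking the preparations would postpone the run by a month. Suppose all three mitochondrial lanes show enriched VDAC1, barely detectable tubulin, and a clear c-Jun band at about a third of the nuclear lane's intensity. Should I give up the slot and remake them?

Taken literally, a band one third as strong at equal loading would mean that about a third of my mitochondrial preparation is nuclear protein. That would be a lot after a spin that readily pellets intact nuclei, especially when I leave the bottom 30% of the supernatant behind. Fragments from overzealous Douncing could get through, though. Knockout validation makes a cross-reacting band unlikely, and the near absence of tubulin argues against whole cells or trapped cytosol. VDAC1 tells me I have mitochondria, without saying what accompanies them.

So the band is probably real c-Jun, but does c-Jun track the bulk of the nucleus? My arithmetic assumes that it makes up the same share of nuclear material in both lanes. It is a scarce transcription factor that binds DNA reversibly, so it can escape during homogenization and associate with membranes, and some may reside outside the nucleus already. Either route could put it in my pellet without the histones and other abundant proteins that would crowd the mass spectra. My nuclear lane is also a crude pellet, with debris and unbroken cells diluting its c-Jun, which inflates the ratio further.

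Seeing the same result three times does not separate these explanations. One procedure could shear nuclei reproducibly, or redistribute c-Jun reproducibly. If it is the latter, I would lose a month remaking usable material and very likely get the same band again. If it is the former, chromatin and nuclear envelope should be there too, and I can look for both in a day or two with a few micrograms.

I lean toward the preparations being usable, though not strongly enough to submit them unchecked. I will keep the slot and blot the existing fractions for histone H3 and lamin B1, against a dilution series of the nuclear fraction. If both are at a few percent of the nuclear level or less, the samples go in. Only substantial carryover of those proteins will make me remake them.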